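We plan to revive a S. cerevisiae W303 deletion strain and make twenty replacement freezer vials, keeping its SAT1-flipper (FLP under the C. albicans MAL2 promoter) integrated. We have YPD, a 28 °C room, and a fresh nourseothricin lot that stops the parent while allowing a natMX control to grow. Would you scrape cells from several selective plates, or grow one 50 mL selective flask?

Best answer: People usually ask first whether the drug is any good, but your two controls cover that. I'd focus on the fact that your strain stays the same only while an inducible gene stays quiet. Withholding an inducer rarely brings expression to nothing, and a trickle of a potent product can be enough. Plant researchers meet this with an estradiol-controlled gene for auxin production, which can push cells to grow into callus with no estradiol added.

Your trickle is recombinase, since MAL2 is leaky in S. cerevisiae even with glucose present. It probably turns resistant cells into sensitive ones throughout growth. The flask may leave you short of cells and blaming the old stock, while a drug-free flask risks twenty vials of mixed cells.

Go with the plates. Although the explanation is unproven, these strains grow poorly in nourseothricin broth and can be propagated on agar. Revive on YPD with 10 or 75 µg/mL, checking that your choice stops the parent, and don't assume that natMX's customary 100 µg/mL will suit. After two to three days, make several 2 × 2 cm patches on fresh selective plates. Grow for another day or two, scrape into 15% glycerol, and store at −80 °C.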